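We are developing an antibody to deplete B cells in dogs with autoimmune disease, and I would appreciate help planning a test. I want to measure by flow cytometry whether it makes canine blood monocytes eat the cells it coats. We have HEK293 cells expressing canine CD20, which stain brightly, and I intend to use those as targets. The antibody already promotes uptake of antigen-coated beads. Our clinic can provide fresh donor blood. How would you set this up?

Make primary canine B cells your main targets. A monocyte has to wrap around its meal, and blood B cells are smaller than monocytes, whereas HEK293 cells are generally larger. The line could give a flat titration even if your antibody works. Bright staining establishes binding, and bead uptake establishes that small coated particles can be ingested, but neither shows that this cell can be engulfed.

This advice extends from human T-cell targets, where size is a likely but unproven explanation and laboratories have had mixed results. Check it by including your line beside the primary cells in the pilot.

1. Enrich B cells by negative selection so that isolation antibodies do not coat them. Confirm that your antibody binds them, and label them with a stable intracellular dye.
2. Isolate monocytes, ideally from the same dog, and label them with a second dye.
3. Incubate 30,000 targets per well with antibody for 30 minutes at 37°C. Begin with 0.05–1 µg/mL, alongside matched irrelevant antibody and wells with none.
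4. Add 90,000 monocytes and allow three hours. These doses and times come from human cells, so run a time course and widen the titration if necessary.
5. Wash and stain, without permeabilizing, for a target surface marker that your antibody does not block. You will need a suitable marker for each target type. Fix and acquire.
6. Set the target-dye gate using the wells without antibody. Count monocytes that carry target dye but lack the surface marker, since exposed marker indicates attachment.
7. Subtract the percentage obtained with irrelevant antibody from the percentage obtained with yours. Image a sample to distinguish whole cells from fragments.

If only the B cells are taken up, continue with them and keep the HEK293 cells for binding measurements.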